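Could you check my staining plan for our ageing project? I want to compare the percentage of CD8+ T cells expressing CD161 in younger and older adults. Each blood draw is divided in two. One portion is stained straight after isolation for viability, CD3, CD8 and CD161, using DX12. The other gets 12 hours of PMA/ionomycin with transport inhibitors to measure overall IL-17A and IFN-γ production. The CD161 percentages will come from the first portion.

Stain CD161 on the surface before fixation, as you planned. Surface staining undercounts CD161+ cells after strong stimulation such as PMA/ionomycin, which apparently drives the protein inside. In that setting, you would add DX12 after permeabilization with the cytokine antibodies. Your CD161 measurement comes from freshly isolated cells that never meet the stimulus, so there is no such loss to recover. Gate live CD3+ CD8+ cells, set the CD161 boundary with a fluorescence-minus-one control, and divide the positive count by the total in that gate for each donor.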